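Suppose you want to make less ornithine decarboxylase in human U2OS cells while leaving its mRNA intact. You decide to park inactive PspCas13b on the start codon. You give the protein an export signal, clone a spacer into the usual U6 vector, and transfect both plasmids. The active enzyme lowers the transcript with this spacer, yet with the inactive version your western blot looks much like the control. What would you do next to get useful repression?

Change how you express the guide. You sent the protein to the cytoplasm, but U6 guides stay mostly in the nucleus, even with Cas13b. An enzyme can destroy a message in one encounter, whereas a blocker must keep occupying it. So a spacer that cuts can give you partial repression or none. A modified U1 cassette makes capped, exported guides that let the same protein do more.

Let's build one from the 5′ end. First, take about 400 base pairs of the human U1 snRNA promoter. Second, make the first transcribed nucleotide adenosine. Guanosine is less effective, and pyrimidines make the start site wander.

Third, replace the whole snRNA body with your guide. Leave out stem-loop 4 and the Sm site. That site triggers nuclear re-import, which would undo your work. For Cas13b, put a 30-nucleotide spacer before the direct repeat. For CasRx, you would put a 23-nucleotide spacer after it. Your existing spacer should transfer, and lengthening it to 50 nucleotides tends to hurt.

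Fourth, keep the native downstream region, about ten nucleotides. Fifth, add the U1 3′ box, which directs end processing. You need neither a polymerase III terminator nor a polyadenylation signal. A few extra nucleotides on the transcript's end appear harmless.

Now pair this with Cas13 that has no nuclear localisation signal. Your export-tagged Cas13b is fine, although CasRx does better untagged. Confirm the spacer with active enzyme, then test the inactive protein at the start codon. Run identical spacers from U1 and U6, each against its own non-targeting control. If you check localisation by RNA FISH, include Cas13, because unbound U1 guides appear unstable.

That comparison matters because the evidence mostly concerns transiently transfected reporters in human lines, with blocking shown only for PspCas13b. Viral delivery and animal use are untested. And for a nuclear job, such as splicing, keep U6 with nuclear Cas13.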